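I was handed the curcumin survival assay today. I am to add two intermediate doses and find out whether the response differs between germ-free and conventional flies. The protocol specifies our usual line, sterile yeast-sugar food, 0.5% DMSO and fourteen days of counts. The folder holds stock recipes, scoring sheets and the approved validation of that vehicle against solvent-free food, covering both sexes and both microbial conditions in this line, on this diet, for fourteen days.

Do I need to change the solvent? That matters when a level is borrowed from conventional flies, since 2.5% DMSO can spare them yet kill germ-free adults. With an untested vehicle, I would begin around 0.25% and check every microbial condition. Ours, however, is already validated in the same germ-free line, diet and duration, so I will keep 0.5%. I will make 200× stocks, confirm that they dissolve, and add 500 µL per 100 mL of food. I will run the usual controls and compare each dose with its own condition's vehicle.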